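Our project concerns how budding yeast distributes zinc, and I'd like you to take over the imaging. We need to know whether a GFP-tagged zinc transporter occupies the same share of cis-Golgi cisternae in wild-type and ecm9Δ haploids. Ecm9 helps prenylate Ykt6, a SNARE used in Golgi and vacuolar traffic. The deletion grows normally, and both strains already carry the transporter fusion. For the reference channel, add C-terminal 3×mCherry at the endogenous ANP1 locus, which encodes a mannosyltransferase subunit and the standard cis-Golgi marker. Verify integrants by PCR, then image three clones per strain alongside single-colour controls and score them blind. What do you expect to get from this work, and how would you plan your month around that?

The straightforward schedule allows two weeks for tagging and two for imaging. It depends on Anp1–3×mCherry being as harmless and as faithful a marker in ecm9Δ as in wild type, which has not been tested.

Normal growth argues that the deletion leaves Golgi traffic adequate, but says little about its reserve. Ykt6 supports the fusion events that recycle Golgi residents, and Anp1 must be recycled to stay in early cisternae. Anp1 also builds cell wall mannan as part of a complex. A bulky tag on its only copy could cause a mild defect that wild type tolerates. Combined with weaker recycling, this could deplete the enzyme, send red signal to the vacuole, or make cells sick or inviable. PCR would confirm the integration while missing these effects, and rare surviving clones could carry suppressors.

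Bleed-through and scoring bias are already covered by the controls and blinding. The transporter fusion is tolerated in both backgrounds, so it is a lesser concern. The marker problem survives because the mutation acts on the pathway that positions it, and because Anp1 puncta define the denominator. Three clones could all share that distortion.

The expectation is therefore easy tagging in wild type, with a substantial risk of missing, sick or poorly labelled mutant clones. Some marker disturbance seems more likely than not, while outright lethality is less likely. This is mechanistic inference, and it does not predict which way the transporter will move.

In week one, ANP1 tagging should proceed in both strains alongside separate tagging of Grh1, known as a peripheral early Golgi protein that needs no membrane recycling and has no mannosyltransferase role. It also lies near ER exit sites, so wild type must establish its own baseline. Week two compares clone recovery, growth, puncta per cell and vacuolar signal. If Anp1 fails specifically in the mutant, repeated transformations should be abandoned and both strains compared using Grh1. Weeks three and four go to imaging and blind scoring. The month should be planned to deliver its answer even if the Anp1-tagged mutant never becomes usable.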